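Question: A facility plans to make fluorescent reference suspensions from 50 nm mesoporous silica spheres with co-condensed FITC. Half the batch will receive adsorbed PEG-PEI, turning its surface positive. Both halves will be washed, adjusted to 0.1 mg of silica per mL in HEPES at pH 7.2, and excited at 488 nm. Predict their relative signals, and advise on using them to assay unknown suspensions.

Model answer: Dilution by the polymer's mass is irrelevant, because concentrations are matched by silica. However, one group's reporter has been given new surroundings. When a treatment affects signal generation, intensity stops being a common measure of the underlying quantity. Similarly, removing certain gene-activating cofactors can increase the supply of an introduced protein, so its total chromosome-binding signal may overstate how well each molecule binds.

Here the treatment is coating, and the affected step is emission. Coated unknowns read against bare references would seem far too dilute.

Although the charge suggests brightening, PEG-PEI dims such silica roughly 5- to 20-fold, with these spheres expected near twentyfold. Proton trapping is the proposed, unconfirmed cause. The facility should measure the blank-corrected ratio at one gain, pair every unknown with references from its own formulation, and dissolve both overnight in 1 M NaOH before reading at 490/520 nm.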